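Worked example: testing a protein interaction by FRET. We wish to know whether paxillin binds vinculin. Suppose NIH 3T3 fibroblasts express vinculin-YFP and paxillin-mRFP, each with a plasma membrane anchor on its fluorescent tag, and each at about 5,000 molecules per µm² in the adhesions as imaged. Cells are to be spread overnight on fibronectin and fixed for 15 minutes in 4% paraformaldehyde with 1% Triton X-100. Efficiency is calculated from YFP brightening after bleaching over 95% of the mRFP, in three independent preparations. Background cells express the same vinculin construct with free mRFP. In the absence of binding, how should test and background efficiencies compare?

Acceptor photobleaching reports any mRFP within a few nanometres of YFP, whether or not the attached proteins bind. Chance proximity therefore has to be estimated for each sample, using a Förster radius of roughly 5 nm.

In the test cells, the anchors hold both fluorophores in nearly the same plane. A density of 5,000 acceptors per µm² is 0.005 per nm², giving a mean nearest-neighbour distance of about 7 nm. A circle of one Förster radius covers about 80 nm² and so contains about 0.4 acceptors on average. Allowing for the bulk of the fluorescent proteins and for incompletely matured mRFP, random placement should give an efficiency of roughly 10–25%, comparable to that of a real complex. The density would need to be at least tenfold lower for this to fall to 1–2%.

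Free mRFP is instead spread through a volume. Even at 10 µM, a sphere of 5 nm radius contains only about 0.003 acceptors, over a hundred times fewer, so transfer would be below 1%. Triton present during fixation will probably wash out some free mRFP and lower this further. The detergent also removes lipid, but the tagged proteins are held in adhesions and are being crosslinked, so it is unlikely to disperse them enough to erase their proximity.

Without any binding, the test efficiency should therefore be well above background, roughly 10–25% against nearly zero, and that difference would not show that paxillin binds vinculin. A suitable control needs a non-binding acceptor with the same anchor at the same local density in adhesions, such as a paxillin binding-site mutant that still localizes there. Measuring efficiency against acceptor density would also help, because chance transfer falls towards zero in proportion to density, whereas transfer within a stable complex persists.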